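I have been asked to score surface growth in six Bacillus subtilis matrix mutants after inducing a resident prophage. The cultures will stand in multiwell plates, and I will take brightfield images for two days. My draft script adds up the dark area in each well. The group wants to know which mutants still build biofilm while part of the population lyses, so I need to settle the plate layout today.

Dark area might include more than biofilm. With at least one lytic phage, Vibrio cholerae lacking its matrix polysaccharide forms aggregates that wild type does not. I don't know whether Bacillus does this, so I will induce a matrix-null strain alongside wild type, run my script and inspect the masks. If the null scores near zero, the script stays. If it scores appreciably, I will exclude its clumps with a size cutoff that spares wild-type biofilm, applied to every well, or label matrix if no cutoff works. The induced null goes on my first plate.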